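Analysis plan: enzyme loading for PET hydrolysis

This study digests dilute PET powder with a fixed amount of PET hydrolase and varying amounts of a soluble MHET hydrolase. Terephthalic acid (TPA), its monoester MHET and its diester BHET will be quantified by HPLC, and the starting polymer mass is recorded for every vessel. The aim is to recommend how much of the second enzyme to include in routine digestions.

Dose will be analyzed separately at 12, 24, 36 and 48 hours, because even a little MHET hydrolase can slow depolymerization immediately, whereas relieving MHET inhibition pays off late. Conversion may therefore fall with dose at 24 hours, despite purer TPA, and peak at an intermediate dose around 48.

We will calculate conversion as 192.2 g/mol × moles of (TPA + MHET + BHET) / initial PET mass, then divide by the same-time value for PET hydrolase alone. The highest ratio at harvest time determines the dose. Since laboratories report mixed results, an independent series will check this choice.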